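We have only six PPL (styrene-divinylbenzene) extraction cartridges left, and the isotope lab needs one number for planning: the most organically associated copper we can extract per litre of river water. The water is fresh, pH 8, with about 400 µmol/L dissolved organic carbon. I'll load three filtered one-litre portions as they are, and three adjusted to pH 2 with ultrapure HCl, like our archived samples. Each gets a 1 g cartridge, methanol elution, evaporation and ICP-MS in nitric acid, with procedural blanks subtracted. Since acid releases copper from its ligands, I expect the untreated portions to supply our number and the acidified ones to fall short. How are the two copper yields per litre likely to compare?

To reach the ICP-MS, copper has to stay with a ligand, that ligand has to stick to the PPL, and both have to come off in methanol. The expectation covers only the first requirement.

I have 4.8 mg of carbon per gram of sorbent, so overloading is unlikely. Copper hasn't been given, but tens of nanomoles per litre would mean about one atom per ten thousand carbons. It can therefore occupy the rare, strongest binding sites.

At pH 8, nearly all of it should be complexed, largely by fulvic and humic material. But those molecules have ionized carboxyl groups, and fresh water offers little salt to screen the charge. PPL retains mainly by hydrophobic interaction, so I expect much of the copper to run into the waste, still organically bound.

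At pH 2, the carboxyls are mostly protonated and organic retention should rise substantially, plausibly severalfold. Protons also displace copper, and free Cu²⁺ should pass through. How complete is that release? Weak sites will empty, but at such low metal loading, strong sites, including sulfur-containing or slowly exchanging ones, may keep an appreciable share. Organic matter accumulating on the cartridge could also recapture some.

So I am weighing lost binding against improved retention. If, purely for illustration, ligand retention rises from 15% to 60%, acid wins whenever more than a quarter of the copper stays bound. That seems plausible, though I can't establish it from DOC alone. Mostly acid-labile ligands would reverse the order, and long storage could make the archived samples differ from freshly acidified ones.

After elution, evaporation won't remove copper, and ICP-MS counts it whatever its ligand was. Blanks correct for added copper but reveal nothing about breakthrough. Nothing downstream restores what passed through at pH 8. Acid may also redistribute copper among ligands, so that yield describes extractable copper and not native speciation, which is adequate for this planning purpose.

On balance, I expect the acidified portions to match or exceed the untreated ones, with only moderate confidence in the order. I would keep the three-and-three split and give the isotope lab the higher reproducible, blank-corrected yield with its loading pH, without designating the untreated portions in advance.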